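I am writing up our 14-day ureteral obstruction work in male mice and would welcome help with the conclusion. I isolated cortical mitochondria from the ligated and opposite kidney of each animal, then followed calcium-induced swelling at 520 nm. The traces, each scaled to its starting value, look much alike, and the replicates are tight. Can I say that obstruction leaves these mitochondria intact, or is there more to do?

Using the opposite kidney as the control is customary, but it conceals whatever happens to both kidneys. After 14 days that organ's mitochondria can be substantially impaired too, so your matching traces may come from two affected preparations.

For now, write: "No difference was detected between kidneys; this design cannot distinguish no effect from a bilateral effect."

To decide between those, run a new cohort with concurrent sham operations. Isolate sham, opposite and ligated samples in the same sessions and load equal protein. Estimate each side against sham, plus the paired difference between sides, with confidence intervals. Call the opposite kidney normal only if its interval against sham excludes a meaningful change.

Also undo the scaling, which erases baseline differences. Show raw absorbance beside (initial − final)/initial, because mitochondria that start swollen may have little response left. If baselines are low, use EGTA and cyclosporin A to test for permeability transition, and compare mitochondrial recovery. Purity also affects scattering, and similar recovery would not prove health.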